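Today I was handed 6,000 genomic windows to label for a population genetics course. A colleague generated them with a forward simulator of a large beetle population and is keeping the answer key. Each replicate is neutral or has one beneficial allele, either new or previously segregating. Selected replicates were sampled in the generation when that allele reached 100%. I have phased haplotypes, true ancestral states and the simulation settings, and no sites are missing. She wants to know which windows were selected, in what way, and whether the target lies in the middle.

My first decision is which classes to train. The usual five are hard, soft, hard-linked, soft-linked and neutral. They can fall short when favored alleles are still segregating at sampling. A partial hard sweep then tends to be called linked even when centered, probably because one common haplotype among diverse others resembles the flank of a finished sweep. That would call for partial classes and their linked counterparts.

Here, though, every selected replicate was sampled at 100%. There are no unfinished sweeps to miss, and extra classes would only offer labels that cannot be right. I will use the ordinary five.

1. I will simulate about 2,000 training windows per class using her demography, sample size and parameter ranges, sampling sweeps at fixation. I will generate separate validation and test sets.
2. I will divide each window into 11 subwindows. Hard and soft sweeps go in the central one, and linked examples get a sweep in a randomly chosen flanking one.
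3. I will skip masking and mispolarization, since her data have neither gaps nor mistaken ancestral states.
4. I will compute diversity, frequency-spectrum, linkage and haplotype statistics with the same code for her windows and mine.
5. I will normalize each statistic across subwindows, put related statistics in adjacent rows and train a convolutional network.
6. I will build a confusion matrix from the test set, keeping all five classes separate. Reports on how these classifiers misassign sweeps are mixed, so anyone reusing this setup should measure its errors in the same way.
7. I will label her 6,000 windows and send the matrix along with the calls.

I can read a linked call in the normal way, as evidence that the target lies off center, subject to the error rates in that matrix.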